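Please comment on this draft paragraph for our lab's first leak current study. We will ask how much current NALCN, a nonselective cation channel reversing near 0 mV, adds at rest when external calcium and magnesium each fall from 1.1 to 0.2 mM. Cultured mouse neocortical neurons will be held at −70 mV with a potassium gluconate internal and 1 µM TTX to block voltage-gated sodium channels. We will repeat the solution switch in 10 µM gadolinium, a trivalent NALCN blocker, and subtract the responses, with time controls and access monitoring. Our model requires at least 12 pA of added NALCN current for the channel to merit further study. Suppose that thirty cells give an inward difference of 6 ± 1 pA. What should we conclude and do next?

At face value, 6 ± 1 pA is well short of 12 pA, so what matters is whether the subtraction could hide half the current. Drift and access changes are covered by your controls. Gadolinium also blocks other inward leaks, but including those would inflate the estimate and strengthen a negative verdict. An uncorrected gluconate junction potential would increase the driving force, with the same effect. Incomplete block could shrink the difference, but it would have to be about half, which is unlikely in a bath free of phosphate and bicarbonate.

That leaves the assumption that everything else responds to the switch identically with and without gadolinium. From general membrane biophysics, lowering divalents unmasks negative surface charge, so voltage-gated channels behave as though the cell had depolarized. TTX removes the sodium channel response, but your internal leaves potassium channels working. Extra opening of these at −70 mV would give outward current, and closure of HCN channels would also register as an outward change.

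Would those responses cancel? A trivalent ion binds surface charges and channel proteins strongly, and it stays present when the divalents fall, so it could blunt the gating shift as well as block NALCN. The outward response would then be larger in the first switch and survive subtraction. With potassium reversing near −95 mV, only about 0.25 nS is needed to supply 6 pA. Your result could therefore be 12 pA through NALCN opposed by 6 pA outward, and more cells would only measure that mixture more precisely.

I cannot say that this masking occurs, but it is plausible at just the size that would reverse your decision. I would write that the switch adds about 6 pA of net gadolinium-sensitive inward current, which is not an upper limit on NALCN. Then repeat the same subtraction with the opposing conductances suppressed, using a caesium-based internal with TEA and external caesium for HCN. If the difference stays near 6 pA, drop NALCN under your criterion, and if it reaches 12 pA, keep studying it.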